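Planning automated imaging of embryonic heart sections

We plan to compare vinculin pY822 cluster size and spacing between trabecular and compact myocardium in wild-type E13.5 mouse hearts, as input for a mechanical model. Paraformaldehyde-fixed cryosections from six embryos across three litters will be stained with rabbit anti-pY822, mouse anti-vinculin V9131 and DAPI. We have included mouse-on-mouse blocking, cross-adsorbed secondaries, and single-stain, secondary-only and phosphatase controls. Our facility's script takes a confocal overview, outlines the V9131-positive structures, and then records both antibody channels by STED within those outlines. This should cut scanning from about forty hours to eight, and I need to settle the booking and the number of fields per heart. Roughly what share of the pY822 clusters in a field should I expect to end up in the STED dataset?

Every phosphorylated vinculin molecule is vinculin, so it is tempting to expect nearly complete capture. Your script, though, selects places where V9131 staining crosses a confocal threshold. A small, heavily phosphorylated cluster can be clear in the pY822 channel while holding too little total vinculin to stand out from the cytoplasmic pool. The antibodies also recognize different epitopes, whose accessibility may differ between fixed junctions and matrix adhesions. One staining pattern need not sit inside the other.

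Your controls address endogenous mouse immunoglobulin, secondary cross-reaction and bleed-through, so those are unlikely to be the main trouble. The phosphatase control shows that the rabbit signal depends on phosphate, although it cannot show that all of it belongs to vinculin. None of these measures how much signal falls outside the outlines, and the masked STED images cannot reveal what was never scanned.

The losses would probably be selective. Missing small clusters would inflate the measured size, and missing neighbours would inflate the spacing. Since trabecular and compact myocardium differ in myofibril and junction maturity, capture could also differ between them and create the very contrast you want to model. More embryos would not remove that bias.

So there is no defensible percentage from these details. Capture could be high, but it could also be a minority of clusters, and I am fairly sure it is unsafe to book on the assumption that you will get nearly all of them.

I would keep the eight hours and spend them on fewer, unmasked fields, placed at random within each anatomically defined layer. If time scales with area, that buys about a fifth of your original field count, or roughly forty minutes per layer per heart. Divide that by the time for one full two-channel STED field to get your number, keeping all six hearts and making each field several cluster spacings wide. Save the confocal overviews and apply the script's outlines afterwards. That will give you the actual captured share in each layer and show whether masking is safe for any further booking.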